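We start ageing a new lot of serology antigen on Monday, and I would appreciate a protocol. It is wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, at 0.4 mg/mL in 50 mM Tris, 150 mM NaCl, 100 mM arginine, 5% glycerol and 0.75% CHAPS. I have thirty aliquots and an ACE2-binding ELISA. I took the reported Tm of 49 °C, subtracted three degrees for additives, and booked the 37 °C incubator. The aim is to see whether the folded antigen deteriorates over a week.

Change the booking to 25 °C. Three degrees is too small an allowance: this construct melts at about 49 °C when detergent is absent, but at about 37 °C in a buffer like yours. You would be holding it at its midpoint, with only half the domains folded from the first day.

Before Monday, use a few aliquots to obtain your own Tm. Collect tryptophan fluorescence over 20–95 °C for the finished formulation and an otherwise identical CHAPS-free sample. For each spectrum, calculate the barycentric mean wavelength as Σ(wavelength × intensity)/Σ(intensity). The first transition's steepest point gives Tm, and its departure from baseline gives the onset.

Next, fix the hold below the onset in the finished formulation. A gap of 10–12 °C from Tm is a sensible start, and 25 °C is the fallback if the scan is delayed. You can estimate two-state unfolding from f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), with absolute temperatures and R = 8.314 J/mol/K. An assumed ΔH of 300,000 J/mol predicts about 13% unfolded at 32 °C and 2% at 27 °C. Even stabilised versions, melting around 43 °C in CHAPS, would have little room at 37 °C.

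On Monday, leave reference aliquots at −70 °C and start the rest. Run the ELISA immediately and after one, three and seven days, putting a freshly thawed reference on every plate. Report binding as a percentage of that reference.

If binding drops early, suspect excessive warmth and repeat cooler. If it holds, remember that refolding during the ELISA can conceal unfolding, so report the melting curve too. Do not substitute an aggregation check, since binding can fade weeks before aggregates show.

Attributing the full 12 °C to CHAPS remains tentative until your control confirms it. Detergents raise some proteins' Tm and lower others', so a different antigen or detergent calls for a fresh curve.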